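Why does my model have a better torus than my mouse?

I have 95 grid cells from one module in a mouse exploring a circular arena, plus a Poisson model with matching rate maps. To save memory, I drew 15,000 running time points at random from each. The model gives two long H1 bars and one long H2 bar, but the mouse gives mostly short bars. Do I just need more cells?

High population activity seems to mean different things in real and Poisson grid cells. In recordings it probably marks the crests of shared rhythms, when patterns are most dependable. In your model it marks lucky extra spikes. Recorded tori show up in the busiest vectors and mostly vanish in random ones, while Poisson tori do the reverse. Your draw may have handed the model its win, so redo the comparison before collecting more cells.

First, add a control model. Multiply every cell's rate by the same rectified sum of cosines, normalized to a mean of one, using the peak frequencies of your mouse's spike spectra.

Next, give all three datasets two subsets of running data: 15,000 random vectors and the 15,000 with greatest mean activity. These six combinations are your main result. Switching entirely to high activity would just favor the mouse, and raising the model's firing rates would not compensate.

Put each subset through the same pipeline, such as six principal components, density-based thinning to 1,200 points, and homology through H2.

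Then calculate Γ = 1 − d(B/u(B), R/u(R)) separately for H1 and H2. B is the barcode, d is bottleneck distance, and u is the widest gap between any two bars' births or deaths. To make R, copy B and shrink everything except the top two H1 bars and top H2 bar to that dimension's shortest length. Stretch the second H1 bar to equal the first.

Both scores need to be high relative to shuffles. Also subtract the longest H2 bar's birth from the longest H1 bar's death. With high-activity vectors, expect a clearly positive value for the recording and rhythmic control, and roughly zero for plain Poisson.

Finally, repeat with about 20 simulations and draws, and report all six combinations. The evidence comes from rats in open fields, so this also tests whether the ranking flips in your mouse.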